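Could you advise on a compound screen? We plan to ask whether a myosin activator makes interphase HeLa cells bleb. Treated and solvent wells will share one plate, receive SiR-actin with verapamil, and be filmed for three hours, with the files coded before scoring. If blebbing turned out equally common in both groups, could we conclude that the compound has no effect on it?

Most reviewers would ask about scorer bias, but your coded files take care of that. I would look instead at what both groups receive, namely a reagent that binds the machinery under test. When a measuring aid can provoke the response itself, the control is already a treated sample, and a real effect has less room to show.

Cell recycling offers an example. Bafilomycin, used to measure turnover, also raises an initiation signal in fed cells, probably through oxidative stress, so using those cells as the reference can understate the response to starvation.

Your solvent wells are in that position. If the staining mixture makes them bleb, equal scores could conceal an active compound, and you would discard it wrongly.

SiR-actin with verapamil can make HeLa cells bleb within an hour, even in interphase, probably because the probe grips and stabilises filaments. Dropping verapamil isn't a dependable cure, since 100 nM alone can give blebs and aggregates over six hours. Run the screen with SiR-XActin, a weaker binder that labels evenly without these artefacts. Add 0.5–1 µM about two hours beforehand, with no verapamil and no wash, and include it in the compound dilutions. Before interpreting a negative result, confirm in transmitted light that stained controls bleb no more than unstained ones.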